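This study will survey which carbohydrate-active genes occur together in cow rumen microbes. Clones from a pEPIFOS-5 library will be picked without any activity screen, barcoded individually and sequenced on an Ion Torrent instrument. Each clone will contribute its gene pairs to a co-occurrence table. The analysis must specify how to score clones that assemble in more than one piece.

A shared barcode will not count as evidence of linkage. Rumen clones in this vector can contain two inserts separated by two full backbones on a single circle, and Ion Torrent reads are too short to cross a backbone. A combined length slightly above 30 kb will not qualify a clone as a single insert. Because the frequency of double constructs is unknown, we will resolve clones individually and apply no blanket correction.

Every clone with two unjoinable contigs will undergo nanopore sequencing and assembly of the complete circle, vector included. We will search for reads extending from one insert across an entire backbone into the other. Assemblies will be confirmed with an enzyme that cuts only the inserts, since vector cuts can make a double circle resemble two separate fosmids.

Inserts separated by vector will be scored and classified independently. Gene pairs within a well-supported contig will enter the table directly. Pairs spanning contigs will enter only after reads or a sequenced PCR product join those contigs without intervening vector.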